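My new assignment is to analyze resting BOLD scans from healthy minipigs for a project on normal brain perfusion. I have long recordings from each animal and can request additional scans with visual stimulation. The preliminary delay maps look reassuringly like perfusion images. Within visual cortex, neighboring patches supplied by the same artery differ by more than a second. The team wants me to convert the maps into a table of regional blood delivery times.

What catches my eye is a gap of over a second between neighbors sharing an artery. In healthy humans, arterial arrival differs by only about half a second, while local hemodynamic responses differ by seconds. I am most likely looking mainly at slower and faster responders, so a delivery table would overstate travel.

I will request a wide-field reversing checkerboard, with 6 seconds on and 24 off, to trigger these patches together. For each voxel, I will find the shift giving the highest correlation with the activated region's mean. I will center that map and the resting map, correlate their shared reliable voxels, and test the Fisher-transformed values across pigs. A match would show that this pattern needs no moving trigger.

I will also time voxels against individual network signals. Similar delays there would explain why removing the global signal cannot be counted on to erase them.

Published findings are mixed, and I cannot assume pigs resemble people, so these checks come first. Even with agreement, lag alone will not let me separate delivery from response.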